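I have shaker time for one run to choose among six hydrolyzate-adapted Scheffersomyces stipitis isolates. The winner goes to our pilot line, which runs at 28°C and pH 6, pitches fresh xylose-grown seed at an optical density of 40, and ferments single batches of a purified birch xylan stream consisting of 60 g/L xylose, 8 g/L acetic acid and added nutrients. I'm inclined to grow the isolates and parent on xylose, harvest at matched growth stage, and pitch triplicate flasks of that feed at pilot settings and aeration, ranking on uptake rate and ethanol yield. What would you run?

Your screen closely matches the job the winner will do, which removes most of the usual ways of choosing the wrong isolate. A lag in switching from glucose to xylose can separate adapted strains, but your seed is grown on xylose and your feed has no glucose. Tolerance of furans and phenolics should count for little in a purified stream, and survival through recycling is irrelevant to single batches.

The acetic acid is milder than it looks. At pH 6, only about five percent is undissociated, or roughly 0.4 g/L, and a heavy pitch should cope with that. This could narrow the differences between isolates, but lowering the pH or inoculum to spread them out would reward tolerance that your line does not need. Oxygen is probably the stronger influence, because at an optical density of 40 its supply can limit uptake and shift yield. That would worry me with arbitrary shaking conditions, but you are already matching pilot aeration. Flasks never reproduce a vessel exactly, so some risk remains for closely ranked strains.

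The timing also looks manageable. Your pitch is perhaps 8 to 16 g/L of dry cells, depending on the spectrophotometer, and at a guessed 0.2 to 0.4 grams of xylose per gram per hour, the sugar would last about 10 to 40 hours. The ordinary time course needed for uptake rates should therefore catch the ethanol peak, around 20 to 27 g/L, before much is consumed again. Triplicates should reveal differences of roughly ten percent, and a tie would suggest that either isolate will serve.

I would run exactly what you propose: the six isolates and parent in twenty-one flasks, pitched from matched xylose-grown seed into the pilot feed at pilot settings, and ranked on uptake rate and ethanol yield.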